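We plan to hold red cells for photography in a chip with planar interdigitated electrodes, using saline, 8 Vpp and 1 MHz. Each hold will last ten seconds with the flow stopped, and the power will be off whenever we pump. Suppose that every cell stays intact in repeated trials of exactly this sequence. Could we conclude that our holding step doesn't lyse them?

Best answer: This resembles a misleading kind of test, in which mobile targets escape the harshest part of an uneven field. Negative dielectrophoresis moves stationary red cells onto the electrode centres, where they can survive voltages that lyse cells swept over the edges. Your cells may well shelter there too.

But that causes an error only when stationary survival is used to predict what happens in powered flow. Your cells will never flow with the field on, so any shelter in the trial is also present in use. Yes, you could draw that conclusion. Run the stopped-flow trials as planned, and count intact cells before and after each hold.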